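At body temperature, a scaffolded protein domain can be partly unfolded in buffer containing the mild detergent CHAPS, although its detergent-free melting point suggests safety. The detergent, added to keep it soluble, probably favours unfolding by binding exposed greasy surfaces.

Similarly, salt added to balance osmotic pressure lets gold nanoparticles release dye from lipid vesicles, possibly by stiffening the membrane. Neither salt nor particles do much alone. In each case, the medium seems to contribute to an effect blamed on something else.

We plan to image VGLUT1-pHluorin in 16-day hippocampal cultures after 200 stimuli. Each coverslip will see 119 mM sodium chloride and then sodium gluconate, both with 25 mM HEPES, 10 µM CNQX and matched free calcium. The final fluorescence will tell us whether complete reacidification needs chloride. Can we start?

Holding a concentrated ingredient constant conceals its contribution without removing it.

- **The bystander:** HEPES trapped in vesicles matches the detergent and the salt.
- **The treatment:** Chloride removal matches the warmth and the particles.
- **The error:** Vesicles stay bright, overstating their need for chloride. Probably their pumps stall, leaving buffering to fix the endpoint.

Equal HEPES is therefore not enough. Gluconate leaves a plateau at 25 mM, but recovery is complete at 5 mM, or with methanesulfonate instead. Before starting, expand the design to all three anions at both HEPES levels. Apply pH 5.25 MES immediately after stimulation in separate runs, and fit the decay of the protected signal. Expect slower acidification to be the chloride effect that holds throughout.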